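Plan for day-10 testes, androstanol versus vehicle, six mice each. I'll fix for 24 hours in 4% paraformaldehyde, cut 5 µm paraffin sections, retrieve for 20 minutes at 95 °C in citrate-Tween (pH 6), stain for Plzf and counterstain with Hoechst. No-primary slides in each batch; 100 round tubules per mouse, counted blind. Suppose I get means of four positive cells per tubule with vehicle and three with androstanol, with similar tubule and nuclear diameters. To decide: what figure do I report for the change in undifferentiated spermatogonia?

A fall from four cells to three is a 25% reduction, provided that processing makes positive cells equally countable in both groups. Paraformaldehyde masks epitopes as well as preserving tissue, and hot citrate-Tween can damage nuclei or lift sections as well as unmasking them. To create this difference, those steps would have to hide an extra quarter of the positive cells in treated testes alone. Day-10 testes are small enough to fix evenly, and these conditions are routine for Plzf, so such selective loss is unlikely. The no-primary slides cover fixation-induced fluorescence and secondary antibody binding, while Hoechst should not appreciably interfere with a spectrally separate label.

Dehydration and paraffin embedding shrink tissue, and 5 µm sections cut through nuclei, so profile counts overstate cell numbers and favour larger nuclei. With equal section thickness and similar nuclear diameters, however, that factor cancels in the ratio. Similar tubule diameters argue against unequal shrinkage, and choosing round profiles limits the effect of oblique cuts.

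Plzf also fades gradually during differentiation, so a few early differentiating cells may score as positive and a few dim undifferentiated cells may be missed. It is nevertheless an accepted marker of this population, and nothing given suggests the general dimming in treated testes that would be needed to mimic the loss.

The figure to report is about 25% fewer Plzf-positive undifferentiated spermatogonia per round tubule cross-section with androstanol, from a mean of four to three. Its confidence interval should come from the six mouse means in each group. No size correction is needed, and the unit should remain per cross-section, since totals per testis were not measured.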